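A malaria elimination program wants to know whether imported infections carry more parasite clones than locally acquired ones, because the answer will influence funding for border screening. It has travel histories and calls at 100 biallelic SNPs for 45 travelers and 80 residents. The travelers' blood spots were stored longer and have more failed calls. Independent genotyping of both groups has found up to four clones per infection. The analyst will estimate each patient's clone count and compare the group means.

Question 1: How should the counts be estimated?

Run THE REAL McCOIL's categorical method with maxCOI at 4, following the independent genotyping, and start M0 within it.

Question 2: How could a cap of 20 mislead the funders?

At low transmission, fully homozygous single-clone samples can receive huge estimates, particularly when many calls are missing. Poor storage could therefore make travelers seem more heavily infected with multiple clones.

Question 3: What should precede the comparison?

Because the evidence is simulation-based, vary the cap and M0. Treat jumps in homozygous samples as artifacts, and raise the cap only where heterozygosity supports it.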